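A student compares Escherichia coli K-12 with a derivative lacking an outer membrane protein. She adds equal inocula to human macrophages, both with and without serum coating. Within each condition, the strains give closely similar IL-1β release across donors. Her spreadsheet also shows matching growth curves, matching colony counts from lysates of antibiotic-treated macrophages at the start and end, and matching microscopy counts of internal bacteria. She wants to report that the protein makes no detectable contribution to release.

**Question 1. When would similar cytokine values be misleading, and does that apply here?**

They can mislead when a deletion changes ingestion and the ingested bacteria drive release. For example, opsonization might bring enough additional mutant into the cells to make up for a weaker stimulus. Supporting that explanation would take a verified uptake block in both strains or a comparison at matched loads. This student's early and late counts already match, and microscopy agrees, so rapid killing is not disguising extra entry. The macrophages received comparable internal doses, and the straightforward reading stands.

**Question 2. How should she complete the analysis?**

She should make the ordinary paired comparison using the data she has.

1. She checks that the cytokine readings lie within the assay's range and above the uninfected background.
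2. She averages replicate wells for each donor, strain, and serum condition.
3. She calculates log(mutant IL-1β / parent IL-1β) for each donor. Coated and uncoated bacteria stay in separate comparisons, because opsonization can alter signaling on its own.
4. She finds the mean log ratio and its 95% confidence interval, then converts both back to ratios. A narrow interval around one supports her reading.
5. She presents the supporting counts alongside the result. Using colony-forming units, percent uptake is 100 × initial internal count / inoculum count, and percent survival is 100 × final internal count / initial internal count.

She has no reason to retitrate the inocula or add a blocker, since there is no difference in load to explain. Dividing cytokine by bacterial counts would only introduce an assumption of linearity.

**Question 3. What may she conclude?**

She may state that the protein made no detectable contribution to IL-1β release at comparable intracellular load, with or without opsonization. This does not prove that the protein is inert, because other bacterial components could provide overlapping stimulation.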